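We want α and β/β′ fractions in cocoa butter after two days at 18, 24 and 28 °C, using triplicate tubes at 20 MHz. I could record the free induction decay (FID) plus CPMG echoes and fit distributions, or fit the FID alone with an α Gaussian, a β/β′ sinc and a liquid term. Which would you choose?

Your second option commits each phase to a single curve. Whatever a model leaves out tends to lodge in its fitted quantities, even when the fit looks good. Microbiologists meet this when supposedly constant oxygen isotope effects drift with the labelling of the water, probably because they soak up oxygen exchange that the model misses.

Your α amplitude is similarly exposed, probably to β/β′ signal that one sinc can't describe. Roughly 15–30% of the signal can be credited to nonexistent α, so your warmest tubes could seem dominated by the least stable form.

Choose the combined decay, which agrees much better with diffraction. Record 100 µs of FID and enough echoes to capture the liquid. Fit only non-negative amplitudes, with α Gaussians at 11–13 µs, β/β′ damped sincs at 0.145–0.190 rad/µs plus exponentials at 17–45 µs, semisolid at 50 µs–2 ms, and liquid at 2 ms–1.2 s. Treat the class totals as semi-quantitative, and check one sample per temperature by diffraction.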